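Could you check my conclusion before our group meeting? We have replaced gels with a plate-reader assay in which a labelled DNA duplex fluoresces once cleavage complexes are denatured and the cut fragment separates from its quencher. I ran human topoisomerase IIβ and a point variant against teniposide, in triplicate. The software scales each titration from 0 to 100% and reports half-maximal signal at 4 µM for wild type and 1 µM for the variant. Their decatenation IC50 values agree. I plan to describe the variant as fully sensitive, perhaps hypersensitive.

Leave it undetermined until you recover the unscaled signals. Scaling hides how much DNA breaks, and a resistant variant can keep its IC50 and show a lower midpoint while its cleavage collapses.

Using matched, comparably active enzymes and saturating drug, convert fluorescence to percentage of input cleaved against a fully cut standard. Subtract each enzyme's own drug-free baseline from its fitted plateau, then divide the variant's net value by wild type's, with replicate uncertainty. A markedly reduced ratio supports biochemical resistance. Write "sensitive" only if both height and potency are preserved.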